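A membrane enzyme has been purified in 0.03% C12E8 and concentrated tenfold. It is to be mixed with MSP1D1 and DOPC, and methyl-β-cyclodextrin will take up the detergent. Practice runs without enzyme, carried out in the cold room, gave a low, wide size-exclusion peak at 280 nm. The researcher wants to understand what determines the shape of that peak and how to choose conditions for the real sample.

A size-exclusion peak reflects the particles that formed. Many discs of one size elute together in a tall, narrow peak, whereas irregular, oversized particles spread out and emerge earlier.

Forming a disc requires detergent to leave while lipid redistributes among scaffolds. Cyclodextrin captures detergent quickly, and lipid exchange slows on cooling. The likely consequence is that cold particles lose their detergent before they are properly organised, even though DOPC remains fluid. This mechanism is unproven, but it explains why warmth matters more than waiting. Assembly levels off in about 10 minutes at 30 °C, and 40 °C adds little while risking denaturation.

The mixture must therefore be warm when capture begins, which leads to these steps.

1. Count all the detergent, using mM C12E8 = 18.6 × percent (w/v). Concentrators retain its micelles, so this enzyme stock holds roughly 0.3%, or 5.6 mM. Allow for dilution and add the detergent from the lipid stock.
2. In glycerol-free buffer, use about eight MSP1D1 per enzyme, rising toward sixteen at 0.5–1% detergent.
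3. Titrate added lipid from zero in 100 µl trials, since the enzyme may carry enough already.
4. Prewarm for 5 minutes at 30 °C.
5. Add one mole of cyclodextrin per mole of detergent in one portion and mix immediately. An excess can strip lipid.
6. Keep at 30 °C for 10 minutes for trials, or 15 minutes at millilitre scale.
7. Spin at 100,000 × g for 20 minutes at 4 °C and run the column cold without detergent.

Judge peak height and width at 280 nm, and confirm that enzyme and scaffold coelute ahead of empty discs. How much cold harms loaded discs is unknown, so compare aliquots if it matters. To check for heat damage, resolubilise discs with detergent and substrate and compare turnover per enzyme with the starting material.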